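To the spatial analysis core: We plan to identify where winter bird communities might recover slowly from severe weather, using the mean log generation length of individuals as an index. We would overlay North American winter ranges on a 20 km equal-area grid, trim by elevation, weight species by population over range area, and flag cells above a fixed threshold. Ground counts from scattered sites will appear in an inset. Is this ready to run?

Reply: One step asks a continent-wide average to say how much each species contributes at a particular place. Weighting corrects a mean only to the extent that commonness is related to the quantity being averaged. If that relation is weak, rough weights have little to correct and still bring their own errors.

In winter birds, local abundance is nearly unrelated to generation length. Your weights would probably hand many cells to species that are scarce there, so you could flag the wrong communities and miss slow ones.

Equal species weights usually follow ground counts at least as well, even for an average over individuals. Please make the first run the sum of log generation lengths divided by the number of species in each cell. Then use widely spaced inset sites as a test, calculating their means from effort-corrected counts. We will regress each version of the map on those means, using identical species sets, and report R² and slope. Slope matters for your threshold, because either map is likely to understate high values. We would restore the population weights only if they improve that validation.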